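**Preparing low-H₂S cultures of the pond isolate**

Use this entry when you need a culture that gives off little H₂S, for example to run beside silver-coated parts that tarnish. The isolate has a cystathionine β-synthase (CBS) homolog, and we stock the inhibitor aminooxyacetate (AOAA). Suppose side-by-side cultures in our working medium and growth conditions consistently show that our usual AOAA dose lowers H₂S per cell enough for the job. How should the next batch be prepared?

The decrease has already been measured under the working conditions, and no enzyme is being named. Caution belongs to choices made from homology alone: in aerobic LB, 50 μM AOAA raises H₂S from *Shewanella oneidensis* MR-1, whose CBS homologs are annotated as cysteine synthases.

1. Keep the same medium and growth conditions, because the comparison applies to them.
2. Label the batch "AOAA-treated, low H₂S", because that describes what was shown.
3. Skip *cysK* mutants, because there is no rise to explain.
4. Add the usual dose and use the culture, because it meets the need.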